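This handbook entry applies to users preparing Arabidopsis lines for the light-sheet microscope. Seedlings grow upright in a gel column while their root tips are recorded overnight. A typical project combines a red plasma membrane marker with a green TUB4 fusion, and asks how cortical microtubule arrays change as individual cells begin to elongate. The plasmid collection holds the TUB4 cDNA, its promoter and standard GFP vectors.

1. Introduce T166A into full-length TUB4, counting tubulin's first methionine as residue 1. Unaltered GFP-TUB4 labels shoot microtubules but remains cytosolic in roots, and optical sectioning cannot reveal filaments that the tag has not entered. Alanine at this position promotes incorporation.
2. Place GFP at the N-terminus, behind about 1.5 kb of TUB4 promoter. Avoid 35S, because overexpressing the fusion compromises growth and survival.
3. Preview root tips from around ten independent lines, ideally beside a wild-type fusion. Good leaf images do not predict good root images.
4. Score filament crossings per unit length of a line across the cell, and match the peaks to an independent microtubule label. This establishes that the structures are microtubules.
5. Measure elongation, skewing and cell-file twisting beside untransformed controls before booking overnight sessions. Reports of normal growth are qualitative.
6. Include another microtubule marker for catastrophe rates, shrinkage rates or phosphorylation work, including work on NEK6. The reporter's dynamics are unverified, and it lacks a possible regulatory site.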